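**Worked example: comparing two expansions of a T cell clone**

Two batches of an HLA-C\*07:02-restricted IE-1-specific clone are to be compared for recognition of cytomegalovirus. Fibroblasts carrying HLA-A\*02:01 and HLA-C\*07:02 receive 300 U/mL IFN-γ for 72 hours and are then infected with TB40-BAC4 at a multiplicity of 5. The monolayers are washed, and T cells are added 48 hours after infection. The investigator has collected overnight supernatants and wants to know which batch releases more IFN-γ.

Begin by matching the restricting allotype to the immunoevasins present. Of the four classical ones, TB40-BAC4 keeps only US11. That appears sufficient to leave HLA-A\*02:01-restricted pp65 cells silent on this schedule, even with pretreated targets. Their response to AD169 is a poor predictor, probably because that strain supplies so much pp65.

The clone in this example, however, uses HLA-C\*07:02, which largely resists US11. A measurable response is a reasonable expectation, and the ordinary procedure applies.

1. Run a dilution series of each supernatant, including those from uninfected and peptide-loaded targets.
2. Take readings within the standard curve and correct for dilution.
3. Compare the batches at equal T cell numbers, giving both background-subtracted release and (infected − uninfected) / (peptide-loaded − uninfected).
4. If both respond only to peptide, confirm infection by IE-1 staining.

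Do not extend this expectation to every HLA-C allotype. Nor is the pp65 loss universal: reports are mixed, and engineered T cells present from infection can respond. Anyone adding a pp65 arm should first test their own timing, dose and effectors.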